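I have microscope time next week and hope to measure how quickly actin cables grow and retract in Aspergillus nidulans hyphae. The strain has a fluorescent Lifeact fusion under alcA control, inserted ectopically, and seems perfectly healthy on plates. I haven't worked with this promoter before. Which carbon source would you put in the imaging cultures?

Most people would reach for 2% glycerol, but that can produce enough Lifeact to slow cables roughly sixfold, even in a healthy-looking strain. Grow yours overnight at 28°C in minimal medium with 2% threonine and a carefully measured 0.01% glucose. Despite the inducer, expression is lower than on glycerol. In the strain where this is established, dynamics largely recover and cables stay visible, although over nine-tenths of the tip signal goes. Your insertion may shift the optimum, so try neighbouring glucose levels too. If fainter cables are faster and shorter, choose the faintest you can track.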